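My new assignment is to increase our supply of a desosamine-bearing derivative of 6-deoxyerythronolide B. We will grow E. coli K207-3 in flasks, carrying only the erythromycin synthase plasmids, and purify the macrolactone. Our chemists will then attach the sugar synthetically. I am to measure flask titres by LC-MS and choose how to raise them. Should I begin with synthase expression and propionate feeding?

Desosamine and K207-3 together make me pause. When these cells carry the desosamine operon to make narbomycin, their molar polyketide output can sink around 30-fold even though all the product is glycosylated. In that situation I would compare against an aglycone-only strain and, given a big gap, knock out the host pathways sharing the sugar's precursor.

Here, though, the sugar goes on in the chemists' fume hood, after the cells have been discarded. My culture has no desosamine pathway and never meets the glycoside. It already is the aglycone-only strain, so there is no loss from sugar genes for me to win back.

The ordinary approach therefore fits. I'll confirm that the product is the correct macrolactone, calibrate against a standard, and check extraction recovery. Then I'll vary inducer level, expression temperature and propionate feed in replicate flasks, recording cell density as well as titre. The chemists can track their coupling yield separately. I'll start with the induction series and carry forward whichever condition gives the most macrolactone per litre.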